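An analyst measuring amino acids as sodium-bound ions would expect that removing sodium must shrink their peaks. For some polar amino acids in plasma, the peaks grow. The probable reason is that abundant sodium suppresses ion formation in the mass spectrometer, while the little left after removal is enough to bind them.

The broader point is that a signal depends on the target's surroundings as well as its quantity. Reducing those surroundings can improve detection.

Apply this to the following plan.

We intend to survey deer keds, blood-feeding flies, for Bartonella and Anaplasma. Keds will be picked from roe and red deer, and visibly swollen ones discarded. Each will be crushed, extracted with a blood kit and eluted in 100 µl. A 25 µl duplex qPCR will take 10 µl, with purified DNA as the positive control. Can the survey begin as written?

The parts line up as follows.

- The amino acids correspond to the bacterial DNA.
- Sodium corresponds to any inhibitor surviving extraction.
- Ionisation corresponds to amplification, although the chemistry is unrelated.
- Sodium removal corresponds to loading less extract, which also reduces the target and so calls for replicates.

If keds carry inhibitors, prevalence will read low while the control looks healthy.

There is a reason to suspect this. Ixodes ticks removed from hosts can inhibit qPCR after blood-kit purification, even when flat. The sign is total failure of a target in some extracts, with little Cq shift elsewhere. Laboratories do not all agree, and keds need their own check.

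Before starting, spike both targets into 40–50 negative extracts representing both deer species. Run 2, 5 and 10 µl with a spike-only control, and score failures target by target. Plan on duplicate 2 µl wells, going lower if either spike fails there.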